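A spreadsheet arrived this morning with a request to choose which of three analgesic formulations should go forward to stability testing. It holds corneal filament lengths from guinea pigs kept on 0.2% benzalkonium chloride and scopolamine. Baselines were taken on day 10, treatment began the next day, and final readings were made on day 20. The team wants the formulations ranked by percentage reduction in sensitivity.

Those dates stop me from ranking anything. At day 10 this regimen leaves corneas injured and almost numb, and by about day 21 they are hypersensitive without any dosing change. A useful drug could appear to increase pain, while a formulation that prolonged injury could win. Even subtracting vehicle values would not show relief of established hypersensitivity.

I'll request a repeat with pre-induction readings, saline controls, veterinary oversight and humane endpoints. The baseline belongs on day 21. After recording blinks and lid opening, we should reduce the filament from 60 mm by 5 mm at a time until two of three touches cause blinking. We can randomize once animals are more sensitive than controls and remain dry, with ulcers and edema largely resolved. Treatment then covers days 22–35, with induction maintained.

I'll rank formulations by movement toward normal relative to concurrent, still hypersensitive vehicle animals, rejecting any that worsen the cornea. The crossover has never been closely mapped in the evidence I know, so I'll ask for serial eye examinations and thresholds as well.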